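Reagents proven on one version of a molecule can be blind to another. Our protein users see this when stripping sugars with PNGase F erases an antibody's signal although the protein remains. The enzyme also alters the amino acid that held the sugar, which possibly spoils the antibody's binding site.

Our nucleic acid users see it when they measure R-loops, stretches of RNA paired with DNA, as the signal destroyed by RNase H. Some with a folded displaced strand resist digestion, probably owing to the fold's stability, and drop out of the count. The chemistry differs, but both tests mistake an unresponsive form for an absent one.

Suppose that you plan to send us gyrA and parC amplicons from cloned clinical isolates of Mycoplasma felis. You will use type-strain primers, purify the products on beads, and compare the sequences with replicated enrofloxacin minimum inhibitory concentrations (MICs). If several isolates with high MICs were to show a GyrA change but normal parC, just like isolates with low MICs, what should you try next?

Consider what your assay was built to recognise. Primers from one strain, like the antibody, depend on a small local feature that a variant may lack. A mutant second gene could be present but unamplified, sending you after drug efflux prematurely. Unlike a blank blot, your result would look successful, so you need a method independent of those primers.

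The precedent is M. bovirhinis, in which Japanese isolates usually carry a divergent parC′ beside parC. Ser80 substitutions often occur in parC′ alone. Low susceptibility is predicted by amplifying gyrA and both homologs separately and finding a GyrA Ser83 change with a Ser80 change in either.

That makes an extra copy worth seeking in M. felis, without establishing one. Send us a discordant isolate for genome sequencing and de novo assembly. Search it with ParC using tblastn and genetic code 4, setting GyrA aside. If another homolog appears, amplify it separately from every isolate and test whether its substitutions track the MICs.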